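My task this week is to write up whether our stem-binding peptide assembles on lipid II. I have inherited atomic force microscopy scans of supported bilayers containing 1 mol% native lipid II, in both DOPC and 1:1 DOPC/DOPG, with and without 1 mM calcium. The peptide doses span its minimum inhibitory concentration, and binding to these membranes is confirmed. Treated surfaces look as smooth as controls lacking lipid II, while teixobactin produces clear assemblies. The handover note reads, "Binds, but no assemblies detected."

A negative result for a stem binder makes me check what was attached to the lipid II. In fluorescence experiments, NBD usually sits on the pentapeptide lysine, where it can mask clustering by ligands that use the stem. These bilayers contained native lipid II, though. There was no dye to interfere, so I have no reason to synthesise a different probe and can read the scans in the ordinary way.

The controls support that reading. The peptide reaches its target, and teixobactin shows that the preparation and instrument can reveal assemblies. The relevant doses are covered, as are anionic lipid and calcium.

I will flatten all the images by the same procedure, compare height profiles with those of the matching controls, and display them on a common height scale. Then I will write that the peptide binds lipid II but forms no assemblies detectable by atomic force microscopy under these conditions. That wording leaves room for very small or mobile complexes, which the tip could miss. The handover conclusion stands.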